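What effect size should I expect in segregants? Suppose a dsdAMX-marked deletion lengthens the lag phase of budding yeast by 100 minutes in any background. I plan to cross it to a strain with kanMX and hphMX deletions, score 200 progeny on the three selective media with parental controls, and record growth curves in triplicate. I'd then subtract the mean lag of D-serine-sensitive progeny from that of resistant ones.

**Best answer:** Your subtraction compares groups defined by a test result, whereas your 100 minutes belongs to the underlying state. The two agree only as far as the test is accurate. Random mistakes in both directions, at rate e, reduce a difference between balanced groups to about 1 − 2e of its true size.

If 10–20% of your resistance calls were wrong, you would see 80 to 60 minutes, and might credit the shortfall to genetic background. Errors related to fitness would be less predictable.

Such rates are possible for dsdAMX, which can be miscalled on plates much more often than antibiotic markers. They come from scant evidence and are unexplained, so don't use them to adjust your answer, and don't take well-behaved parents or 1:1 segregation as reassurance. Genotype every growth-curve stock by colony PCR, using a shared flanking primer plus cassette and native-gene primers with different product sizes. Run both parents and a no-template control, and resolve conflicts from single colonies. Group the strains by those verified calls, and the difference should be near 100 minutes.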